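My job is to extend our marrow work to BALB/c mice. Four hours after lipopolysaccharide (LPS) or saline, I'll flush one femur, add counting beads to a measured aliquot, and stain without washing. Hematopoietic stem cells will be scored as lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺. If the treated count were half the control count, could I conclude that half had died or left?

Most people would worry about uneven losses during washes, but this protocol has none. What bothers me is that membership of the population depends on expression that the treatment might change. Any cell that switches off its identifier gets booked as missing. Young mouse neurons can lose their subtype marker after prenatal insults yet still be revealed by a genetic label, possibly because the enzyme that activates it lingers.

My identifier is CD201, so I could be inventing an exodus. In C57BL/6 mice it falls sharply four hours after 35 μg of LPS, while conventional stem cell counts appear unchanged. For BALB/c, I can only suspect the same.

Before claiming loss, I'll pilot lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ counts at 0, 4 and 24 hours, reporting CD201 separately. If Sca-1 brightens and totals change, I'll recount without it to look for intruding progenitors. A steady total with more CD201⁻ cells would point to altered phenotype.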